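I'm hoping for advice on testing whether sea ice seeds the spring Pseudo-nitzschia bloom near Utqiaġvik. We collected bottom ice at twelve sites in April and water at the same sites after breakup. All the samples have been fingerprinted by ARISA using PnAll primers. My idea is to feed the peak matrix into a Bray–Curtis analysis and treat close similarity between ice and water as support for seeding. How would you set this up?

I would rebuild the matrix first. Your primers also amplify Fragilariopsis oceanica, which is common in both ice and cold seawater. Its shared peak could make the habitats look alike even if they had no Pseudo-nitzschia in common.

1. Calibrate to the nearest base using sequenced products.
2. Retain the confirmed Pseudo-nitzschia sizes, which are 142, 147, 150 and 151 combined, 168, 178 and 180 bp. Remove 190 bp, which is F. oceanica. Hold other sizes aside, since even their genus is uncertain.
3. Divide each retained peak by the retained total for its sample. Report samples with nothing retained as having no confirmed Pseudo-nitzschia, and omit them from Bray–Curtis. Many such cores would themselves weaken the case for seeding.
4. Compare ice with water, showing the 190 bp and unidentified shares of total signal separately.
5. Repeat with the unidentified peaks restored. Sequence any that sway the answer, along with the main shared peaks.

Any remaining resemblance concerns amplified ITS1 composition. It would be consistent with seeding, though it could not prove it.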